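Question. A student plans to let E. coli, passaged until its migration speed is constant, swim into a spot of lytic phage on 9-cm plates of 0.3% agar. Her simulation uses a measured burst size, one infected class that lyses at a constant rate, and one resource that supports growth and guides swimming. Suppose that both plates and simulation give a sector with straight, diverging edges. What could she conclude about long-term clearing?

Model answer. Faster mutants can distort a front, but the host's settled speed makes them an unlikely problem.

The weakness is that a brief experiment is being extended by a model tested only over that same interval. A slowly accumulating feedback may be invisible early on, so a model that mishandles it can still fit.

The feedback here comes from attractant left unconsumed where cells have died, which turns the neighbouring fronts inward. Her plates end before the turn, and her simplifications conceal it: an exponential latent period gives continued divergence, and merging nutrient with attractant gives straight boundaries. The agreement would lead her to overestimate clearing.

She could conclude only that the sector widens initially. Such sectors can close, leaving a thin infection moving stably with the front. She should model nutrient and attractant separately, and divide infection into about 1/CV² sequential stages, where CV is the latent period's coefficient of variation. A CV of 0.2 requires 25 stages. She should then compare the predicted front shapes with about 48 hours of images from a 24-cm plate.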